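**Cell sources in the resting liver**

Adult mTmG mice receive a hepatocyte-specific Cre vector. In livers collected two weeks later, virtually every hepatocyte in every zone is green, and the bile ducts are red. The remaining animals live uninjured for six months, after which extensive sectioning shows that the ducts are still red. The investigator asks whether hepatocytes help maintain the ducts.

An unlabeled compartment can mislead when limited Cre activity switches the reporter in only a minority of the starting cells. Reporters can then differ greatly in efficiency and should be compared before a fate is excluded. Here, virtually all hepatocytes were labeled at the outset, so their descendants would inherit the label and a second reporter would add little.

Score the tissue in the usual way, dividing green CK19-positive duct cells by all CK19-positive duct cells in each mouse. Finding none supports the conclusion that hepatocytes made no appreciable contribution under these conditions.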